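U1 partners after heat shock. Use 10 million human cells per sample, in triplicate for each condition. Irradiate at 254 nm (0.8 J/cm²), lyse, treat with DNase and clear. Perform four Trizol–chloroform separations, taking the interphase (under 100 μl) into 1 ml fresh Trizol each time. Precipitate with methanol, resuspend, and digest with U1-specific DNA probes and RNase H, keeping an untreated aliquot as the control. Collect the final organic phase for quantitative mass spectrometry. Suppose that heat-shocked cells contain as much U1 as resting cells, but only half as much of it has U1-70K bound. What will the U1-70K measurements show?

What reaches the final organic phase is U1-70K that was crosslinked to U1 and then freed by digestion, plus some background. With equal U1 and similar crosslinking per complex, the freed amount follows occupancy. U1-70K contacts stem-loop I directly, so it should give a good signal. If none were bound, digested and untreated aliquots would look alike. Protein crosslinked to other RNAs should stay at the interphase in both.

Four extractions could conceivably strip or damage the complexes. However, the crosslinks are covalent, Trizol suppresses RNases, and RNA–protein adducts return to the interphase each round. Some material will be lost in transfer, but even an illustrative 20% loss per round leaves about 40%, and that factor cancels between conditions. Hiding a twofold fall would require twice the overall recovery from heat-shocked samples, which is unlikely once the complexes are denatured.

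Free U1-70K could also carry over and blur the difference, particularly as heat shock leaves more of it unbound and may promote aggregation. But carrying under 100 μl into 1 ml removes roughly 90% or more of dissolved protein each round, giving up to about ten-thousandfold depletion overall. That should put it well below a crosslinked fraction of even one percent. Whatever persists, or is released by nonspecific RNA breakage, will appear in the untreated aliquot too.

You should therefore see U1-70K enriched by digestion in both conditions, with about half as much specifically released after heat shock, a log2 change near −1. Estimate this from digested minus untreated intensities on a linear scale, normalised to input. The fold enrichment over untreated need not halve exactly, because its denominator is small and noisy and may itself change. Measuring U1 in the cleared lysates will confirm that equal amounts entered the extraction.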